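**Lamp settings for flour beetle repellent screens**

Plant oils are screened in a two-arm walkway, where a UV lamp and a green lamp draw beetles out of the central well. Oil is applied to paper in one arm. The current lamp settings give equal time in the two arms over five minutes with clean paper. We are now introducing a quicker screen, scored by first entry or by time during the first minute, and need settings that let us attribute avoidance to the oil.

1. **Choose one readout and fix the duration before touching the lamps.** This matters most, because the five minute balance need not hold for first entry or for one minute. Ignoring switching, equal time requires pU × dU = pG × dG, where p is the fraction entering UV or green and d is their mean stay. The lamp that holds beetles longer therefore tends to be dimmed until fewer enter it first. An inert oil in that arm could then look repellent.

2. **Run each lamp alone and record the fraction of entrants that leave.** A difference warns that entry and time will balance at different settings. The account based on stay length is unproven and comes from confined honey bees, so measure which colour, if either, retains beetles.

3. **Run both lamps at several intensity ratios with clean paper, using the new duration.** Calculate the fraction entering UV first and (tU − tG)/(tU + tG), where t is time in each arm. Fit each against log ratio. Select 0.5 on the first curve for an entry screen, or 0 on the second for a timed screen, since only your own readout's balance gives a neutral starting point.

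4. **Verify the setting with unused beetles.** Set a tolerance beforehand and require the whole confidence interval to fit inside it, because a nonsignificant difference does not establish balance. Plot the fraction in each arm second by second as well. An early lead that later reverses exposes biases that cancel in the total.

5. **If the readouts disagree, change the lamp pair or use measured baselines.** More dimming will probably just move the bias between readouts. Compare oil trials with control first entries and time courses instead of an even split.

6. **Give control and test beetles the same history under the lamps.** Exposure alone can alter colour preference, and that change would otherwise be credited to the oil.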